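## ECM fluorescence dips when crosslinking starts

When horseradish peroxidase (HRP) and H2O2 are added to digested meniscus extracellular matrix (ECM), its fluorescence falls for about ten minutes, then rises slightly. More peroxide deepens the dip. Without HRP, there is only a slight decline, whatever the peroxide dose.

When you follow di-tyrosine crosslinking by fluorescence, neither a starting baseline nor a no-peroxide control captures this loss. Subtracting them can make ECM curves negative and obscure the later rise.

The reaction possibly oxidizes ECM's own fluorescent groups. It could instead dim the reading through cloudiness, bubbles or light-absorbing products. Either way, you need ECM-only controls containing both reagents.

## Zeroing ECM and comparing silk blends

Run ECM alone at each concentration you use, alongside silk fibroin alone and the blends. Give all wells 10 U/mL HRP and 0.01% H2O2 at 37 °C. Read every 5 minutes for 180 minutes, with 360 nm excitation and 460 nm emission.

Zero ECM-only curves at the end of the dip, about ten minutes in, and report the drop separately. Zero silk and blends at the first reading. This approach has not been compared for accuracy with ordinary subtraction. It discards any crosslinking during the dip and leaves any later loss uncorrected.

Compare each blend with the sum of its components' curves, rather than assuming they add. Re-zeroing raises the sum, so a shortfall up to the drop's size may reflect a hidden dip. ECM-rich blends can end slightly above the sum, for unknown reasons. This does not demonstrate silk–ECM crosslinks.

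## Checking another ECM for the dip

For a different ECM or temperature, run triplicate ECM-only wells with both reagents, and controls with water replacing peroxide. Include silk to confirm that the reagents work. Read before addition, immediately afterward and every 2 minutes for 30 minutes. If treated wells dip below controls by more than replicate scatter, zero them at their minimum. If they do not, and silk fluorescence rises, keep ordinary subtraction, although rapid crosslinking could mask a loss. This detects the dip without identifying its cause.

## Choosing the baseline

The dip is established for pepsin-digested bovine meniscus ECM alone at 2.5–10% (w/v), under the conditions above. Other preparations may dip too. Silk dominates blend curves and could hide a loss.

Keep first-reading subtraction for silk alone, for timing plateaus in silk-dominated blends and for ECM that shows no dip. When ECM alone dips, zero it at the bottom.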